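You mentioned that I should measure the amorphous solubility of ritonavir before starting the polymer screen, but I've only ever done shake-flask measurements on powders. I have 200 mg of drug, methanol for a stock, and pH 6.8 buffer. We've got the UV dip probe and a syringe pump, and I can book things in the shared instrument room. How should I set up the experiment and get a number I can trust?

Infuse stock into buffer and find the concentration where drug-rich droplets start scattering light. Expect roughly 20 to 30 µg/mL.

1. Dissolve 20 mg in 5 mL methanol.
2. Stir 50 mL filtered buffer at 37 °C and blank the probe, checking for bubbles.
3. Infuse below the surface at 25 µL/min for 25 minutes, keeping methanol under 2%.
4. Plot extinction at 350 nm, where ritonavir doesn't absorb, against concentration added. Take the intersection of the baseline and rising line.
5. Run triplicates, then halve the rate, since fast addition can overshoot.

To confirm, ultracentrifuge a fresh cloudy sample at 37 °C and assay the supernatant by HPLC, aiming for agreement within about 15%. If it reads low, check for crystals under polarised light. DLS helps if the onset is indistinct.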